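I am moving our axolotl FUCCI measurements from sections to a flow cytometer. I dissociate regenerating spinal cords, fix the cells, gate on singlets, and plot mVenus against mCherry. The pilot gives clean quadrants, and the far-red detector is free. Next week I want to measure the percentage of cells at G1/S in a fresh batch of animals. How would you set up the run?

Label the animals with EdU until harvest for longer than G2 plus M, which is about 9 hours here. Your double-positive quadrant holds both G1/S and G2/M cells, because mVenus returns before division, and a short pulse would label neither well.

Detect EdU in far red. Within that quadrant, negative events are G1/S and positive events are G2/M. Divide the negatives by all singlets.

Experience elsewhere is mixed, so check in a matching section that mitoses are labeled and mVenus-only nuclei essentially are not.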